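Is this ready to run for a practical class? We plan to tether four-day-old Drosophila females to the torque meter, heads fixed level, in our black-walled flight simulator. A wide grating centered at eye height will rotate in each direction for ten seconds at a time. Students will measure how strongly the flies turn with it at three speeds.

Best answer: With an immobilized head, your choice of stimulus height decides which part of the retina does the work, and some behaviors are sensitive to that. Heat conditioning in this kind of rig is one. On black, patterns at or below eye level can leave almost no memory even though flies tell them apart, so people center them 10–20° higher. The reason is unknown.

That problem concerns a learned preference between patterns, however. Your students will be measuring the optomotor response, a reflex that needs no training, and with wide gratings it shows no clear dependence on elevation. You have no reason to raise the display.

Run it as written. Keep the grating at eye height, record both directions at each speed, and take half the difference between clockwise and counterclockwise mean torque as each fly's response.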